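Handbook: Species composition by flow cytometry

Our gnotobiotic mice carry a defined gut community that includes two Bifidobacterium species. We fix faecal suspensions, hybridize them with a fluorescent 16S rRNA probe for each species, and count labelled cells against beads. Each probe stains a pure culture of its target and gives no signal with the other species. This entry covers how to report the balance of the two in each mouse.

1. Split every sample into matched aliquots for each species probe, a genus-wide probe and a general DNA stain. The genus aliquot matters most. Probes that pass culture controls can still miss cells in mixed samples, and a loss may appear in one mouse but not the next.

2. Treat several samples containing only one of the species in the same way, and do this for both species. Dividing the species count by the genus count estimates each probe's relative sensitivity.

3. Count cells per gram with consistent gates, using the DNA-stained aliquot to help distinguish cells from debris. Call the species values A and B and the genus value G.

4. Record A/G, B/G and the unassigned fraction, 1 − (A + B)/G. Run replicate genus aliquots to learn how large a gap sampling alone creates.

5. Use A/(A + B) only when the sum agrees with G within that variation, because this ratio hides missed cells and flatters the better-detected species. If the sum clearly exceeds G, look for cross-hybridization or dim genus staining.

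6. When the sum falls short, give the first species' share as A/G to 1 − B/G, before sampling error. For example, values of 45 and 15 against a genus value of 100 suggest 75% but allow 45% to 85%. Call a species predominant only if its lower bound is clearly above half.

7. Never allocate unassigned cells proportionally, since they could all belong to one species. Divide by the sensitivities from step 2 only if these are stable across samples and the corrected sum matches G. Otherwise, keep the ranges and consider probing another rRNA region.

8. State the limits. Samples without a genus count support detection only. The bounds fail if the genus probe detects the two unequally or labels a third species. Shares alone cannot establish competition when the timing and order of colonization are unknown.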